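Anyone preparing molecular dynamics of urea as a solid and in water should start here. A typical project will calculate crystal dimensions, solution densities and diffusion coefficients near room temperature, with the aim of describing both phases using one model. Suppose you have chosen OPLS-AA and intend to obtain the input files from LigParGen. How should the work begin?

1. Replace the entire urea parameter set with tabulated OPLS-AA or GAFF-D3. LigParGen's version is in practice another force field and overestimates solution density.

2. Simulate experimental form I for about 10 ns under ambient conditions, scaling the axes separately so that distortions can appear.

3. View the packing. Require the experimental arrangement, stable lengths near experiment, and equal average a and b. On the slim basis of one visually classified case, LigParGen's crystal can become amorphous even with believable minimized lengths and cohesive energy.

4. Compare solution density and diffusion with experiment at your concentrations, because crystal tests cannot establish either.

Is switching sure to give accurate results? No. Both recommended models keep form I, but both make the crystal too dense. Tabulated OPLS-AA holds solution density to about 5% yet overestimates diffusion. GAFF-D3 improves diffusion and cohesive energy, but also lets high-pressure form IV persist at nearly the same energy. Choose tabulated OPLS-AA when favoring form I matters most, and GAFF-D3 when diffusion or cohesion does.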